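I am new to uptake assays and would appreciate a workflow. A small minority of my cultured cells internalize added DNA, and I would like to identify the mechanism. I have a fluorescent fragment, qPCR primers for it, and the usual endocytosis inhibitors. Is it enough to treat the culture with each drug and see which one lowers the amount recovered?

That comparison works only if drug-induced leakage is small beside genuine uptake. When about 1% of cells are competent, inhibitors can raise recovery some five- to thirtyfold despite surface digestion, apparently by letting DNA into the remaining cells.

Begin by counting fluorescent cells after protease treatment, confirming confocally that the fragment is internal. Call this fraction f.

Spend most of your effort on dosing, and repeat that work for every cell type. Try several drugs per route, with nystatin and cytochalasin D among them. During DNA incubation, use an impermeant dye to measure the extra fraction that leaks, d. Estimate their DNA load relative to competent cells, k, from probe brightness. Proceed only when kd/f, the false addition to your treated-to-control ratio, is much less than the expected decline. Ordinary viability thresholds are too loose.

Next, use DNase followed by proteinase K, and quantify the fragment per genome. Trust repeated decreases from independent drugs, and treat large rises as probable damage. The dosing rule remains untested, so compare your results with cell counts and appearance.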